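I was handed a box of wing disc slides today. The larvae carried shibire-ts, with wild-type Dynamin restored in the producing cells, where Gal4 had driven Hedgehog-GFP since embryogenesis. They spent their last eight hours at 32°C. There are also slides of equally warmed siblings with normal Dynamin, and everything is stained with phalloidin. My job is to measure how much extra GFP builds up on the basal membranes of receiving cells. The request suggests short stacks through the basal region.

Before booking the microscope, I should ask whether basal is the right place to look. It would be a poor choice if expression had started together with the block. Newly made Hedgehog then appears in puncta weighted towards the apical side, and the basal membranes show no buildup.

These larvae, though, had been making the protein for days before they were warmed. That is the history that gives basal accumulation, and the accumulated pool is what I have been asked to measure. The suggested stacks will do.

I will find the basal surface by phalloidin and collect the same depth in each disc, keeping laser power and gain fixed and avoiding saturation. Next I will outline the cell cortices in the phalloidin channel, measure background-subtracted GFP at matched distances from the source, and compare blocked with unblocked animals using one value per disc.

I will report the difference as basal accumulation of Hedgehog-GFP under continuous expression. It will not tell me how old that protein is or which way it travelled.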